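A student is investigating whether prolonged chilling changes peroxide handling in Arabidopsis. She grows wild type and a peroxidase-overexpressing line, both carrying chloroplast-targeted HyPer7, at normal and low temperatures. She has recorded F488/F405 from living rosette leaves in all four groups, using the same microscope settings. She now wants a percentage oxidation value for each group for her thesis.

Most people would first scale each group between its own DTT and peroxide readings.

**1. Why might that mislead her?**

DTT can oxidise HyPer7 in tissue with extra peroxidase or otherwise shifted redox balance. The supposed minimum is then too high, so oxidation is understated in just those groups. This behaviour is known from transiently expressing Nicotiana benthamiana and cannot be assumed for Arabidopsis.

**2. How does she find a trustworthy minimum?**

In all four groups, she compares 10 mM DTT with mock after three minutes, rejecting DTT unless it lowers the ratio. Separately, she tests chloroplast-targeted ascorbate peroxidase, without DTT, against controls lacking that construct. The single treatment that repeatedly lowers the ratio furthest defines Rmin.

**3. What should she report?**

She reports the index 100 × (R − Rmin)/(Rmax − Rmin), with Rmax read after three minutes of saturating peroxide without the calibration enzyme. If one group has no valid minimum, all receive wild-type endpoints, labelled accordingly, provided their maxima are similar. Otherwise she presents ratios relative to wild-type mock.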